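At first glance, clones shared between conventional and regulatory T cells in a breast tumour suggest that the lineages are closely connected. Yet the sorting rule comes from blood. In tumours, helper T cells carrying CD25 and CD127, classed as conventional, can be regulatory-like, possibly through conversion, so the overlap is inflated.

A definition carried into new surroundings may admit members it was never tested against. Consider a case from insect physiology.

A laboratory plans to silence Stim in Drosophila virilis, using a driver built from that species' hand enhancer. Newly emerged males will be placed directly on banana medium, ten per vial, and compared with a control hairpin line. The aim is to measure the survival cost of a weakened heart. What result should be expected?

The plan lets one gene's activity define an organ in an unsurveyed animal. If other cells qualify, their properties will be assigned to that organ. The enhancer thus acts as the sorting rule, and the likely extra members are the wing hearts, which circulate hemolymph through the wings.

Expect shorter lives, but suspect that the gap will overstate the heart's share. In D. melanogaster, silencing Stim with 4xhand-GAL4 also damages wings, probably because these pumps express hand, and magnifies the deficit about 2.5-fold. Neither the damage nor its size can be assumed in virilis.

Misfiled T cells can be sorted separately, but both organs occupy the same fly, so the remedy differs. Score wing damage, and on eclosion day remove both wings from knockdown and control groups, regardless of appearance. Keep intact groups too, since their deficit minus the wingless deficit estimates the wing contribution. Cross-check with a driver modelled on the wing-sparing tinC-GAL4, once its pattern is verified in virilis. It should roughly reproduce the wingless result.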